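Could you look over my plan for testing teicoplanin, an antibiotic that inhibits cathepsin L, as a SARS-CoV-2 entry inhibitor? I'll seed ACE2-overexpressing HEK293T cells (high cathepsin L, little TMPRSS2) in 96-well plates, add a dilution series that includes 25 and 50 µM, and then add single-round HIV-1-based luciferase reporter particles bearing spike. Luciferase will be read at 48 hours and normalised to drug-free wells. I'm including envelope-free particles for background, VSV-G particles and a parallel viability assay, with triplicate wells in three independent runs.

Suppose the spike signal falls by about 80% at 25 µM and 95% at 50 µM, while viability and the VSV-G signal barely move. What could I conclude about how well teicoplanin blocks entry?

Your controls deal well with effects downstream of entry. VSV-G particles share the HIV core and luciferase reporter, so toxicity or inhibition of reverse transcription or expression should lower their signal too. With that signal and viability steady, such effects cannot plausibly explain an 80–95% fall. VSV-G also needs endocytosis and acidification, but not cathepsin cleavage, so sparing it fits the proposed mechanism.

What does not cancel is the difference between your cells and the cells you want to protect. Spike can be activated by cathepsin L in endosomes or by TMPRSS2 at the cell surface. Your line offers essentially only the first route, in both treated and drug-free wells, so normalisation measures inhibition of that route alone. Airway cells commonly express TMPRSS2 and can bypass it. This is a large effect: as a rough illustration, if cathepsin L carried a fifth of entry, blocking 95% of that would reduce total entry by only about 19%.

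You could conclude that teicoplanin selectively blocks spike-mediated entry in these cathepsin-dependent cells, with an IC50 below 25 µM. That probably greatly overstates its effectiveness in airway cells, where I would expect weak or partial inhibition, depending on the spike variant. Repeat the titration in the same line with and without TMPRSS2, and in Calu-3 or primary airway cells. Include E-64d and camostat to establish which route operates, plus teicoplanin with camostat to see whether closing the bypass restores inhibition.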